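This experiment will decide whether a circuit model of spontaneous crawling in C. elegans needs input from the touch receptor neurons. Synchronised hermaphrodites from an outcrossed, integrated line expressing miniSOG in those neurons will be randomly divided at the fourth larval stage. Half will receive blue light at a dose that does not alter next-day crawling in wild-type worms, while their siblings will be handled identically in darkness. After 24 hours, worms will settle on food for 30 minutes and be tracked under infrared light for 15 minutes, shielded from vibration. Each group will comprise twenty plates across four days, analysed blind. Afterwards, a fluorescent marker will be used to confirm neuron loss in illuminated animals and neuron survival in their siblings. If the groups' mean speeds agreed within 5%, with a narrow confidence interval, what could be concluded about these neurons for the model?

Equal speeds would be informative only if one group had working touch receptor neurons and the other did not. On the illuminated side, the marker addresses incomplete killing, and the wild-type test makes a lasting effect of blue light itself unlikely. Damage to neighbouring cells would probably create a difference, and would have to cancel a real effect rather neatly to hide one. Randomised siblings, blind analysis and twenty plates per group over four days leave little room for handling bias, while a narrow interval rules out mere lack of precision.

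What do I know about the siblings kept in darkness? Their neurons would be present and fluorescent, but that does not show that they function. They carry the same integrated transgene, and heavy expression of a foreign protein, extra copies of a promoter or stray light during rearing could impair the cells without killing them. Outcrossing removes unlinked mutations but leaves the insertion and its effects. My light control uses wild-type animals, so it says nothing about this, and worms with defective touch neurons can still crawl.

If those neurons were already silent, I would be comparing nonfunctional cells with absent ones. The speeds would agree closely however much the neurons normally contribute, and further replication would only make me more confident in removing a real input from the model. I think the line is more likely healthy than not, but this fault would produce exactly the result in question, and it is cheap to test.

The test has to measure the behaviour I am modelling. A stroke with a hair is a strong, brief stimulus, and partly impaired neurons might still answer it while failing to sustain spontaneous crawling. Limited experimental evidence indicates that nearly normal touch responses can accompany a locomotor defect. It also suggests that miniSOG can impair crawling in darkness, but laboratories' results are mixed and the mechanism is unsettled, so I must check my own line.

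I would therefore track background-matched worms without the transgene alongside the dark siblings, blind and on the same days, with identical food, settling time and shielding. I would include a mec-4 loss-of-function mutant to show that my assay detects the slowing caused by lost touch input.

If both carrier groups match the noncarriers while the mutant is slow, I could reasonably omit the input from a model of mean speed under these conditions. If the dark carriers are already slow, I could conclude neither that the neurons are dispensable nor that they caused the slowness, and I would need an independent line. Matching sibling speeds alone would leave the model's question open.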